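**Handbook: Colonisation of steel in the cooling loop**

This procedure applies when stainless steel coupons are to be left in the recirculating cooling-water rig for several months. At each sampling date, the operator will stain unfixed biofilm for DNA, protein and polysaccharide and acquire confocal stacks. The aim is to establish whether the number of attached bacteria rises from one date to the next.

A biovolume figure arises by adding up voxels bright enough to pass a threshold, so it includes stained matrix and omits anything dark. On PVC in one chloraminated drinking-water supply, large clusters can appear hollow and this figure can fail to reflect high counts and ATP. Treat that as something to check for on steel.

1. Install two-piece coupons, so that images and counts share one exposure.
2. Image one piece and view its largest clusters in vertical section, because projections can hide dark centres.
3. Sonicate its partner for 3 minutes in 50 mL of filtered, dechlorinated tap water to loosen the cells.
4. Scrape, rinse with 10 mL, and sonicate the scraper for 1 minute in 5 mL. Pool everything, so that firmly attached cells are included.
5. Measure intracellular ATP and flow-cytometric total and intact counts. Work consistently, since lysis, clumping and extracellular DNA can introduce bias.
6. Multiply concentrations by pooled volume and divide by sampled area to make dates comparable.
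7. Judge population growth from counts and ATP, which can reveal increases that the stacks miss.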